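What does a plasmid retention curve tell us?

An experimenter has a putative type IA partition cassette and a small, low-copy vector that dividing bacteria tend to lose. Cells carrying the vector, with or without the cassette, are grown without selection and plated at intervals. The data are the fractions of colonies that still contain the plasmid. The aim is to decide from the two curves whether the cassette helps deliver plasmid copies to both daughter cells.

The natural first attempt is to insert the cassette directly and read overlapping curves as inactivity. To see why that can fail, consider how the curves arise.

If a fraction p of plasmid-bearing cells' daughters lack the plasmid, and growth rates are equal, retention after g generations is R(g) = R(0) × (1 − p)^g.

Partition lowers p. However, ParB also spreads from parS and can silence nearby genes. If replication suffers, fewer copies are available at division and p rises. The curve reports only the net effect, so an active cassette can appear inert.

We therefore need ParB to load normally but stay off the backbone. Terminators stop transcription, not spreading, and distance is unreliable against a protein that travels kilobases. A protein obstacle suits the task, and the design follows.

1. Spreading runs both ways, so set a symmetric, high-affinity lac operator on either side. Between them, bounded by cloning sites, put the complete operon, its promoter and accessory genes, and parS.
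2. Only outside DNA is protected, so the origin, replication genes, marker and reporter go there.
3. An operator obstructs only while occupied, so overproduce LacI from lacIq on the plasmid. This step is decisive and can change retention severalfold within 20 generations.
4. Inducers reduce occupancy, so omit them.
5. A fall in p is visible only if p starts high, so establish that the empty vector is quickly lost.
6. Estimate R as plasmid-bearing colonies divided by all colonies on nonselective plates, using three independent cultures at g = 0, 20 and 40.
7. LacI might affect the vector itself, so test all four combinations of cassette and lacIq, with qPCR for copy number.

If the cassette lowers p only when lacIq is present, masking by spreading is the likely explanation. Retention does not measure spreading directly, and experimental support is slim, so repeat these controls in every host.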